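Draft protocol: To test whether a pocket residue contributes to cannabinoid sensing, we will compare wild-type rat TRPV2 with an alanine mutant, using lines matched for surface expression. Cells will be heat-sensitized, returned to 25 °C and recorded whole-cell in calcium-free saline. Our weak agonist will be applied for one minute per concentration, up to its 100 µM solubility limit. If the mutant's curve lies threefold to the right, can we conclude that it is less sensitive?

Comments: Poor trafficking is the standard objection to a mutant, but matching surface expression answers it.

The weaker point is that two systems are being compared at a deadline which neither is known to meet. When responses are still developing, the slower one looks smaller even if both are headed for the same value. At 25 °C, sensitized rat TRPV2 can go on responding to a weak cannabinoid for minutes without levelling off. A mutation that merely slowed this rise could shift your curve rightward, and you would credit the residue with setting steady-state sensitivity.

Sensitization alone is therefore insufficient for this claim. Adding warm recording can bring the plateaus within reach, although the reason is unknown. Revise as follows.

1. Prime one cell per coverslip with a single agonist-free ramp to about 60 °C at 5 °C/s.
2. Hold the perfusate at 42 °C, below the wild-type activation threshold.
3. Check the heat threshold and standing current for each construct, since a mutation can change both.
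4. Apply 10, 30, 60 and 100 µM, waiting for a plateau each time.
5. Subtract the primed 42 °C baseline, and compare apparent EC50 values only if both curves flatten at the top.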